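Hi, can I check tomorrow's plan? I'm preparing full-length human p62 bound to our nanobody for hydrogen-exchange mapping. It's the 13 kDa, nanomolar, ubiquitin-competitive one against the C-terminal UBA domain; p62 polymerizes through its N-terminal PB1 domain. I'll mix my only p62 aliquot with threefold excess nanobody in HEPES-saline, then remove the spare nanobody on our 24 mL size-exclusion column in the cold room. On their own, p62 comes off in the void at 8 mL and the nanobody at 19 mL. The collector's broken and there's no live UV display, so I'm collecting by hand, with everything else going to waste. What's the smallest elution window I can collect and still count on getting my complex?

My first instinct is that adding nanobody can only make p62 heavier, and nothing elutes before the void, so roughly 7 to 10 mL should catch it. That holds provided the polymers stay as large as they are now. With one aliquot and no trace to watch, I need to know how firmly I can assume that.

Losing the nanobody during the run worries me little. Nanomolar affinity, cold buffer and a dense array of binding sites all favour retention. Nor should a single-domain binder crosslink the polymers into a precipitate. The tubing adds some delay, but that is small beside a window of several millilitres.

Polymer size is less secure. The nanobody binds far from PB1 in sequence, so it should not block that interface directly. However, UBA domains also dimerize, in competition with ubiquitin binding, and a ubiquitin-competitive nanobody could break those contacts. Loading every subunit with another 13 kDa might also strain the packing. PB1 assembly is noncovalent, and the void position tells me only that untreated p62 exceeds the exclusion limit, without revealing by how much. Shorter assemblies could move into the resolving range and go straight down the drain.

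How late could they run? Even one p62 with one nanobody is about 60 kDa and extended, so I would expect it by roughly 16 mL. Free nanobody peaking at 19 mL should contribute little before 17 mL. Covering that interval costs only a few tubes, and keeping them separate avoids diluting the sample for exchange.

I would collect 7 to 17 mL as separate 1 mL fractions, and discard none until a gel shows which contain both proteins. The complex may well remain in the void, but nanobody-induced shortening is a risk I cannot exclude with the only aliquot. I am confident this window covers it.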